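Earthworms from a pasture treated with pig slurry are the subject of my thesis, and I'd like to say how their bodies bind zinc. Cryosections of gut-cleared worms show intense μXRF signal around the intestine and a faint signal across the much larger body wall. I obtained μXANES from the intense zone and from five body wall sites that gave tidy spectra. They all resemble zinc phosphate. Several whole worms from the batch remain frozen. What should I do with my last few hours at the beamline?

Use the time for bulk XANES of whole, gut-cleared worms, and set that against the spectra from around the intestine. Grind the animals under liquid nitrogen and measure the powder cold to limit ligand exchange.

Your five body wall sites may have given tidy spectra because they contain more zinc than their neighbors. The faint remainder is extensive enough that it could hold much of the total, bound to something else. Finding phosphate at another five convenient sites would not exclude that.

Fit the powder and point spectra with a common calibration and reference set, then try to rebuild the powder spectrum from a mixture of the points. Success supports phosphate as the main form. A poor match points to an overlooked pool or a change during preparation, which a broad beam on intact frozen tissue can help distinguish.

Back home, rank each site against the map's pixel intensities, corrected for thickness, and report it as high, moderate or low in zinc. Base the thesis's statement about whole animals on the bulk result.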